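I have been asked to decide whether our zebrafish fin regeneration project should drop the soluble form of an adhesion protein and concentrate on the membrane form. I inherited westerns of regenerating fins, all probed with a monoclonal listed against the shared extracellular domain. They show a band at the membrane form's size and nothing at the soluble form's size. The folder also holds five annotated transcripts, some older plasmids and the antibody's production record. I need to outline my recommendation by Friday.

A monoclonal binds one site, and that site can lie anywhere in its immunogen, including sequence outside the domain on the label. If this immunogen ran into the alternatively spliced stalk, the soluble form could be plentiful and still leave no band. My recommendation depends most on finding the immunogen's real endpoints.

1. I will translate the five transcripts and the plasmid inserts, match old names to current ones, and merge identical proteins. Transcripts differing only in untranslated regions count once.
2. I will take the complete immunogen from the production record, align each protein to it, and split it wherever the set of isoforms sharing it changes. Different tails may still begin with the same residues.
3. I will mark proteins containing all of it as expected positives, and those containing only part as unresolved.
4. If the soluble form is unresolved, I will express each distinct protein separately, with an empty-vector control. Each needs a tag that survives processing, so I will keep it clear of the cleaved signal peptide.
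5. I will blot lysate and concentrated medium, since secreted protein may leave the cells and change size. The membrane gets our mouse monoclonal and a rabbit anti-tag together, read in separate fluorescence channels. Overlap means recognition, while tag alone means the protein was made but missed. An antibody to a common region will provide confirmation.
6. I will assign the likely epitope to the segment found in all recognized forms and no missed ones, then predict any untested forms from it.

That location will be an inference until checked by deletion or peptide competition, and folding or modification could mislead me.

For Friday, I will report the alignment. The missing band counts against the soluble form only if this antibody can see it and our fin extraction would have retained it.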